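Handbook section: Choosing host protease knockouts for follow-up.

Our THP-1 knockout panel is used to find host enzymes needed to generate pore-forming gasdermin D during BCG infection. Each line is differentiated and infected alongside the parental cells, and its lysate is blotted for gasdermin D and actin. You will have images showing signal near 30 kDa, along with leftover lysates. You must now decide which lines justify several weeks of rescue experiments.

Most people would first shortlist the lines with the weakest total signal. However, infected THP-1 cells can show two fragments there, both detectable with different antibodies, and only the upper matches the pore former. A persistent lower band can mask a real hit.

1. Stimulate differentiated parental cells for four hours with 100 ng/mL LPS, then for 30 minutes with 20 µM nigericin. Put this lysate on each gel, because size alone cannot identify the canonical fragment.

2. Resolve 20 µg per lane on 12% Bis-Tris with brief exposures, so that neighboring bands stay distinct. The doublet is thinly documented, so look for it in your infected parental lane.

3. Score only the band running with the stimulated control's fragment. Mix lysates to resolve doubtful alignment.

4. Divide each knockout's band/actin by the infected parental value. Shortlist reproducible decreases after checking bacterial uptake, since poorer infection could mimic a hit.

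5. List changes in the other band separately, because its protease and activity are unknown. Test death independently, as it may continue without cleavage.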